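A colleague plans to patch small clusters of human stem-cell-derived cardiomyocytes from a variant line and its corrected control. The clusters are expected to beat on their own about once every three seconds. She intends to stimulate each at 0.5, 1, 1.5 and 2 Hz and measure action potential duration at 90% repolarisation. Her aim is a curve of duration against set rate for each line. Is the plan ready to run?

Each point on such a curve comes from driving a cluster at a fixed interval until its action potential settles, usually to a shorter duration at a faster rate.

Relying on those recordings becomes risky when the question is whether two lines are alike, because paced immature clusters can miss a difference that appears during spontaneous beating. Her question, however, is how duration changes across set rates. A freely beating cluster cannot be made to supply those rates, so pacing is the right design.

She should use 3 ms pulses at 1.2–1.3 times threshold, let duration settle at each rate, and average at least ten consecutive beats. She should also report the fraction of clusters captured for each line at every rate. From about 2 Hz, slower-repolarising clusters can stop following, leaving an average biased towards short action potentials. The capture figures will show whether her fastest point represents the whole sample.

My recommendation is to run the paced series as planned, with those figures printed beside the curves.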